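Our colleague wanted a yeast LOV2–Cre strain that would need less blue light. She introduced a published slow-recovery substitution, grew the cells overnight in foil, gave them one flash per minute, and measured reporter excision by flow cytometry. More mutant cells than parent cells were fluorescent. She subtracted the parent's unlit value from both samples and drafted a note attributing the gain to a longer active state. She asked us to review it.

Such counts arise from every excision since the cells acquired the enzyme, including those during the night in foil. Excision is effectively permanent, so even weak dark activity can build a large fluorescent population.

The draft assumes that the mutant shares the parent's baseline. Higher background is the better starting expectation, since substitutions that shift recovery in either direction often impair caging. Her gain could be entirely leak.

She should repeat the experiment with several candidates and the parent, each split into lit and unlit cultures of equal age. She should report each dark fraction, measure the maximum attainable conversion, and calculate induction as (light − dark)/(ceiling − dark). Leaky or unresponsive candidates should be dropped.

For the remainder, she should vary flash spacing at a fixed temperature. A slower variant's advantage should shrink as the gaps shorten. She should not quote the isolated domain's lifetime, because the fusion may change far less.

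Support for this warning is narrow and laboratories differ, so her matched unlit cultures must settle the matter.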